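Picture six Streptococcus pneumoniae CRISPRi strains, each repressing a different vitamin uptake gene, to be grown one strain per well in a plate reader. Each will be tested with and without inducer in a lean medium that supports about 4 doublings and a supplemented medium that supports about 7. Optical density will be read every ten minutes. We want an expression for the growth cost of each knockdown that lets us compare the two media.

Unequal doublings matter when comparing pooled screens, where sequencing measures each strain's share of a mixture. In a pooled pneumococcal CRISPRi library, log2 fold changes fail to scale linearly between 7- and 14-generation conditions, making division by generations misleading. Here each well holds one strain and is followed through time, so we obtain its rate directly.

During exponential growth, blank-corrected density follows D(t) = D(0) × 2^(kt), where k is doublings per hour. Taking logarithms gives log2 D(t) = log2 D(0) + kt. The slope of log2 density against time is thus k. Additional exponential doublings extend this line without changing its slope.

Subtract the blank, choose the exponential stretch after repression has taken effect, and fit that slope for each well. The fractional growth cost is then c = 1 − k(induced)/k(uninduced), using rates from the same medium. The total number of doublings appears nowhere in this expression.

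Calculate c for each biological replicate and compare the two media directly, with no duration correction.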